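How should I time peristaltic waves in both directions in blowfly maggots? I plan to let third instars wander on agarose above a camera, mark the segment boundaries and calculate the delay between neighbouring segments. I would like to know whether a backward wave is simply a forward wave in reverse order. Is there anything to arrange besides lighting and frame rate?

A quick analysis could end up comparing steady forward crawling with isolated backward steps, and mistake starting and stopping for an effect of direction. Third instar Drosophila on agarose reverse for less than 1% of the time, seldom for more than two waves. Check whether your maggots are similarly reluctant.

In Drosophila, dental floss tied around the thorax induces backward runs, reportedly of 3–10 waves. Blowflies may respond differently, so run a pilot. Knot a single filament around the thorax, starting tight enough to dent the cuticle without cutting it. Film about ten maggots for 2 min each before tying, while tied and after release. Look for at least three consecutive backward waves and normal crawling afterwards. Failing that, vary tension and placement on new animals, then try repeated head touches.

Divide each delay by its cycle period, report the proportion responding, and call the behaviour induced. If your free maggots give only brief reversals and the pilot passes, film forward runs first and then tie the animals for the backward ones.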